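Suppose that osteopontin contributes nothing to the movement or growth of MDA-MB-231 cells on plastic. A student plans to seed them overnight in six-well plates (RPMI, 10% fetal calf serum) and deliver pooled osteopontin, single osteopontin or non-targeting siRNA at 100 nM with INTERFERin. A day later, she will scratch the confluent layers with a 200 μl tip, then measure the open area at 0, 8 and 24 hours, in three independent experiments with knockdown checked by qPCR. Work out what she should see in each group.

A scratch closes as cells crawl into the gap, with some help from division, and MDA-MB-231 cells migrate briskly in 10% serum. Could transfection stop them? Although 100 nM is a high dose, preventing closure would take substantial toxicity, which is unlikely with this fairly gentle reagent in layers that are confluent a day later. Any mild slowing would be shared, since every group receives the same reagent and dose.

All three groups should therefore close at about the same rate, with gaps noticeably narrower at 8 hours and largely or fully filled by 24. The qPCR will show reduced osteopontin mRNA with the pooled and single siRNAs, while their open areas match the non-targeting control within experimental scatter.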